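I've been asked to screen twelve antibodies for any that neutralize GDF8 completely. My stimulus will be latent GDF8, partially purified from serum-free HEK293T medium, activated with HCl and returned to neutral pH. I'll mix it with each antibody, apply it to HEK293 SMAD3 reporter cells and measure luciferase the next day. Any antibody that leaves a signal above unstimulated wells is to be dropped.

That cutoff could discard a perfect antibody. After acid, this kind of HEK293T material stimulates these reporters even without expressed GDF8, so complete neutralization needn't reach baseline.

I'll purify empty-vector medium identically, acidify and neutralize it, and plate it at the same dilution. Both it and my stimulus will run with and without 100 nM GASP1, an antagonist that blocks GDF8 but spares the background. If that leftover response is too small to fail an antibody, I'll keep acid. Otherwise, I'll screen latent complex on reporters transfected with TLL2, a protease that activates it without raising the background.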